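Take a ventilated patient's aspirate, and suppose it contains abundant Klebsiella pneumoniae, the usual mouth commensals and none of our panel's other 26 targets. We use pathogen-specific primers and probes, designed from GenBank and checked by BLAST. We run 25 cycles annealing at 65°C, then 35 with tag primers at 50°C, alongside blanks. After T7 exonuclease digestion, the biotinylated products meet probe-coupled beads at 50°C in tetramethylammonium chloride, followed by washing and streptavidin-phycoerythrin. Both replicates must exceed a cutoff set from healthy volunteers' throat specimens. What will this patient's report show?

We will report Klebsiella pneumoniae as detected and the other 26 targets as not detected. The Klebsiella primers find plenty of template during the 65°C cycles, and the tag primers then amplify those products further. Exonuclease digestion leaves the biotinylated strand free to bind its bead, so we expect both replicates to fluoresce well above the cutoff while the blanks stay at background.

Could the mouth commensals light up a second bead? To do so, their DNA would have to be amplified by primers chosen for other organisms, and then match an internal probe closely enough to stay bound in tetramethylammonium chloride, where mismatched duplexes are readily discriminated. That signal would also have to exceed a cutoff we set from healthy throats, which carry much the same flora and so already contribute that background. Ordinary commensals are very unlikely to clear all three steps. The remaining pathogen beads will therefore stay below their cutoffs, leaving K. pneumoniae as our single positive.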